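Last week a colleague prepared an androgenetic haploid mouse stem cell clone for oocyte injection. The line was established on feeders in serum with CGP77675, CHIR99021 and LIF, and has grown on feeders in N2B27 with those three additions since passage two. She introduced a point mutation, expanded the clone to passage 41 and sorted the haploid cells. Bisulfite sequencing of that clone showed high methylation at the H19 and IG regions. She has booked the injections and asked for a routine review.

The injections should go ahead as booked. Long culture becomes a concern when these cells are grown in 2i, or are left in serum alongside the Src and GSK3 inhibitors. Under those conditions, paternal methylation at H19 and IG erodes and fewer embryos reach term, however good the early passages looked.

Her line has been in N2B27 since passage two. It had serum only during establishment, when outgrowths need it, and it has had the inhibitors and LIF throughout. The prolonged exposure that would cast doubt on a passage 41 culture never took place. She also tested the edited clone itself, which matters because subclones can differ from their parent line.

There is therefore no reason to derive a new line, return to an earlier vial or delete the two regions. She should keep the present medium and feeders, inject the sorted cells and transfer two-cell embryos as usual. Caesarean delivery will let her count any growth-retarded pups, and any further subclones will need their own bisulfite check.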